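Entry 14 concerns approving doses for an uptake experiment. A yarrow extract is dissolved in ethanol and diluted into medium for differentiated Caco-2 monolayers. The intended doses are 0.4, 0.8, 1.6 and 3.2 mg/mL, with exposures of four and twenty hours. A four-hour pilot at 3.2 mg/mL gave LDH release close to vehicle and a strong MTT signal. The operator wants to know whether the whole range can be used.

The pilot cannot clear this range. An ethanolic extract can give a bell-shaped LDH curve, appearing harmless at the top while damaging membranes at a quarter or an eighth of that dose. Harmful hydrophobic constituents may precipitate from the stronger mixtures. The essential fix is to test the working doses themselves.

1. Run 0.05, 0.1, 0.2, 0.4, 0.8, 1.6 and 3.2 mg/mL together. Dilute in ethanol first, then add equal volumes to medium. Include vehicle and full-lysis controls.
2. Read cell-free mixtures before and after a brief, low-speed spin, using 370 nm for flavonoids. Percentage loss is 100 × (before − after) / before. A loss that climbs with dose indicates precipitation. Removing the solid will not restore the intended exposure.
3. Measure LDH at both four and twenty hours. Longer contact can move the onset of damage severalfold lower.
4. Wash the same monolayers and measure MTT, but never let it overrule leakage. Leaking cells can still reduce MTT well during short exposures.
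5. Plot release, 100 × (treated − vehicle) / (lysis − vehicle), against dose. For each time, read upward and approve only tested doses below the first failure, conventionally release above 10%. Distrust any recovery beyond it. If 0.05 mg/mL fails, go lower.
6. Add extract to cell lysate and compare it with lysate plus vehicle to detect assay suppression. Passing does not clear untested doses.
7. Confirm tolerance by measuring LDH in medium from the uptake wells, since damaged membranes distort uptake.

This pattern is supported by just one plant and one Caco-2 clone. Precipitation is not its proven cause, and LDH inhibition has not been excluded. Yarrow may simply become more damaging with dose, or be tolerated throughout, and your own series will show which.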